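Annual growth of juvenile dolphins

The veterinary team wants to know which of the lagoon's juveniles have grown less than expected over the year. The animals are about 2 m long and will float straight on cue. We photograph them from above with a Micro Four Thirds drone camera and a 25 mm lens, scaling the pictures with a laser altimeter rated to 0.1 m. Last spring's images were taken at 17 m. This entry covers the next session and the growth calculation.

Growth is a small difference between two lengths, so their precision decides what we can detect.

1. Plan on 45 m. Length is pixel count × pixel pitch × height / focal length, so percentage height errors become percentage length errors. Tilt and bad readings over water can make the effective error 0.3–0.4 m despite the rating. That is about 4 cm of dolphin at 17 m, but about 1.5 cm at 45 m.

2. Photograph a measured 2 m float at several heights, making separate hovers because frames within a hover can share an error. Calibrate the lens, correct for tilt if the laser is fixed to the airframe, and smooth spurious log readings.

3. Calculate the mean and standard deviation (CV) of relative error at each height, to distinguish bias from scatter. Mark images repeatedly to obtain the marking error k in pixels.

4. Fit CV² = (s/H)² + (kpH/(fL))² + c² for effective height error s and height-independent variation c. Height H, pixel pitch p, focal length f and body length L are in metres. We fit s ourselves because the figure above is inferred from limited evidence.

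5. Fly near H = √(Lfs/(kp)), within permitted and tested heights, to balance height error against marking error. With L = 2, f = 0.025, s = 0.35, k = 2 and p = 0.0000045, this is 44 m.

6. Confirm bias, scatter and landmark visibility on new flights, since a float is easier to mark than a dolphin.

7. Subtract last year's mean length from this year's. The standard error of growth is √(SE₁² + SE₂²), with each SE calculated across hovers. Expect last year's sharper pictures to contribute most of it. Flag a juvenile only when its shortfall clearly exceeds about twice that error.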